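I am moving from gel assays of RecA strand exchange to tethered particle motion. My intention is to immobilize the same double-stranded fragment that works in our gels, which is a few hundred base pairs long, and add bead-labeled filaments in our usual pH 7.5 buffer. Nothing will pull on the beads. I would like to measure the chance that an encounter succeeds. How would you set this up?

The choice that matters most is how the target ends. A blunt fragment that performs well in solution will almost never yield a stable tether under your conditions.

Make the surface strand fully complementary to the invader, and give it a 5′ anchor. Hybridize a shorter strand to its center so that 35–40 nucleotides stay exposed on both sides. Purify the hybrid on a gel, because naked surface strands could mimic exchange. Assemble the filaments beforehand in 2 µM RecA and 2 mM ATP with a regenerating system.

Your success rate is the number of tethers that withstand washing divided by the number of contacts that outlast free diffusion. Plan on about one in seven, falling to a few percent or less without RecA. Roughly a third of the survivors will not move like a full-duplex standard, so exclude those from product counts.

Run a pilot, since this guidance comes from limited work with E. coli RecA on targets of about 230–430 nucleotides. Exposed ends may also allow initiation by annealing. If that would defeat your purpose, use blunt DNA at pH 6.5 and budget for three times as many contacts.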